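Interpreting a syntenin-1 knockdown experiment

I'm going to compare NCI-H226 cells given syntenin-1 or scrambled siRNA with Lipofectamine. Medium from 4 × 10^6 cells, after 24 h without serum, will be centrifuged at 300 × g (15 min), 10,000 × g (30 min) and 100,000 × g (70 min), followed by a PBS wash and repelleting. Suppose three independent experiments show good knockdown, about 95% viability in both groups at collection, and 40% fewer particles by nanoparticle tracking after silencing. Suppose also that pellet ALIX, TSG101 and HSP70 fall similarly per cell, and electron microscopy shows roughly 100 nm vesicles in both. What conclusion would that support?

It would support the conclusion that syntenin-1 promotes the release of small extracellular vesicles from NCI-H226 cells, with silencing lowering recovered output by about 40% under these serum-free conditions.

Two different measurements agree. Particle tracking shows fewer particles from the same number of cells, and three vesicle-associated proteins fall by a similar amount. ALIX binds syntenin, so a fall in ALIX alone could have meant altered cargo loading. With TSG101, HSP70 and particle number falling together, the simpler explanation is fewer vesicles with roughly unchanged marker content. Electron microscopy confirms that both pellets contain vesicles of the expected size, and the effect holds across three experiments.

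Could fragments of Golgi or other organelles from damaged cells account for the difference? Small fragments can pellet at 100,000 × g, but to create this result they would have to make up a large share of the control pellet and be much scarcer after silencing. Viability is about 95% in both groups, and both had the same transfection reagent, starvation and handling, so nothing suggests such an imbalance. The 300 × g and 10,000 × g spins also remove cells and most larger debris. Any similar residual background in both pellets would tend to make the percentage reduction look slightly smaller. Debris is therefore not a credible explanation for the drop.

The result fits syntenin's established role with ALIX in budding vesicles into multivesicular endosomes. Since ultracentrifugation collects vesicles by sedimentation regardless of origin, small extracellular vesicles is the appropriate name for them, and you can report that syntenin-1 knockdown reduces their secretion without an evident change in size.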